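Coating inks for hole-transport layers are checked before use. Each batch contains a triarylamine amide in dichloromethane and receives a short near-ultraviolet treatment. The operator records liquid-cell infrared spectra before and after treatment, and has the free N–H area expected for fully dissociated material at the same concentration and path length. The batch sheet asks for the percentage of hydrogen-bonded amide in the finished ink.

1. Calculate 100 × (1 − measured free N–H area/dissociated area). Before treatment, this estimates bonding.

2. Prefix the treated value with "at most". Sparse radical cations can alter several times as many molecules' spectra, apparently through mixed-valence association, so deducting radical content is invalid.

3. Exclude bands near 3200 and 1566 cm⁻¹ as evidence of bonding, because oxidised species absorb there. Few compounds have been characterised, so check yours against EPR kinetics.

4. Record light-induced assembly only when scattering agrees and the stack bands, near 3290 and 1655 cm⁻¹, exceed those of equally aged, unlit ink.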